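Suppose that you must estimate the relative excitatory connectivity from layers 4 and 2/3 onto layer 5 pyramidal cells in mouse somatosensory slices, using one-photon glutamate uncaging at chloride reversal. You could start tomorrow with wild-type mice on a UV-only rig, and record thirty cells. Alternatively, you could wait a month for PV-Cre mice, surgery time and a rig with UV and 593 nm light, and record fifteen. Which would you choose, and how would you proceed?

Both options infer connections from a stimulus that also activates inhibitory cells. Where an opposing element responds sooner than the element being measured, it can remove signal at the source. Replication then only makes a biased estimate more precise.

In this slice, parvalbumin (PV) interneurons spike first and probably prevent some presynaptic excitatory cells from firing. Holding the recorded cell at chloride reversal hides its own inhibitory currents but restores none of those spikes. Limited evidence suggests that silencing PV cells raises layer 4 input by roughly two-thirds and layer 2/3 input by roughly two-fifths. Thirty standard maps would thus be expected to understate both, and layer 4's share as well.

The second option is better because it allows brief PV silencing, which reveals the missing input. A GABA-A blocker on the first rig would cause epileptiform activity. Inject Cre-dependent eNpHR3.0 virus 2–4 weeks before recording, and confirm expression in both layers. Turn the yellow light on 7 ms before each flash and off 60 ms after it, having checked that it abolishes evoked spikes in labelled PV cells. Map all fifteen cells with and without light, compare layers using the silenced maps, and give a separate silenced-to-control ratio for each layer.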